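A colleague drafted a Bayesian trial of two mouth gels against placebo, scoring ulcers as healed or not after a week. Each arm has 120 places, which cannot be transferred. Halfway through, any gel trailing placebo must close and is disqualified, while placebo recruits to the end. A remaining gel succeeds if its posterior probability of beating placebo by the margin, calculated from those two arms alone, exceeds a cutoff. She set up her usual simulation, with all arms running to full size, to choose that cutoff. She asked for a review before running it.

A gel that closes here is disqualified, and the rule is binding. That determines whether the halfway look can create false positives.

Dropping becomes a concern when arms are chosen by expected loss. Such a rule may close an arm because it looks convincingly good and still select it, or close a control that has started badly. Familywise error can then exceed its target at a fixed total, probably because the misleading estimate is never corrected. The remedy there is to enlarge the first stage before tuning any stopping threshold.

In this draft, a lucky gel must keep recruiting, and so must an unlucky placebo. No places move between arms, and neither gel's verdict uses the other's data. Any gel that succeeds would therefore also have succeeded, on the same patients, without the halfway look. Her simulation gives an upper bound on the false positive rate, and she can proceed as usual.

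1. Simulate 120 outcomes per arm, with all arms at the expected placebo healing rate.
2. Give each arm a Beta(1 + healed, 1 + unhealed) posterior. Draw from these to estimate each gel's probability of beating placebo by the margin.
3. Repeat for 5,000 trials, and choose a cutoff at which no more than 5% declare any gel successful, if that is her target.
4. Simulate a worthwhile benefit with the halfway rule included, because it will occasionally discard a good gel. If power falls short, increase the size and recalibrate.
5. Confirm error and power with fresh random numbers, allowing for a standard error of about 0.3 percentage points near 5%.

The draft is sound, and there is no need to postpone the halfway look to protect type I error.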